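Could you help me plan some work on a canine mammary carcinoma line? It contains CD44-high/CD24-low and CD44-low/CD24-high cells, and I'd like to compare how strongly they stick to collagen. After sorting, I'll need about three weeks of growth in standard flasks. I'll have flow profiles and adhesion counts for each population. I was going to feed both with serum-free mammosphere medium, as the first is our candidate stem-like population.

Make complete medium with 10% serum your leading candidate. In the human line HMLER, it maintains both attached fractions for about a month. In mammosphere medium, the non-stem fraction dies and the stem-like one becomes mixed with epithelial cells inside two weeks, which would ruin an adhesion comparison. Even for HMLER, results differ from lab to lab, and the effect isn't established in dog cells, so test your line first.

1. Sort both populations to high purity, and record their viability, morphology and CD44/CD24 profiles.
2. Divide each between complete medium and mammosphere medium, and grow them attached for 14 days.
3. Repeat the measurements. A suitable medium leaves both populations alive and resembling their freshly sorted selves.
4. Stain again on the day of the adhesion assay, setting gates with parental cells. If CD24 rises or epithelial islands form in the candidate stem-like culture, review the medium before sorting again.

Expand in complete medium if it passes. Should no medium preserve both populations, run the adhesion assay soon after sorting.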